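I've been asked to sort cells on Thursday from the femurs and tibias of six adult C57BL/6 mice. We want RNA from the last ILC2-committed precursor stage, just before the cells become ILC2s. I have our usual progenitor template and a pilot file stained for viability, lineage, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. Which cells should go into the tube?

First, I must remove any α4β7 gate from the template. This integrin falls as IL17RB appears, so requiring it would discard most of the late precursors I want. Selecting IL18Rα-low cells would lose them too, because that receptor persists through commitment and disappears only after ST2 comes on.

From live singlets, I'll take Lin⁻ CD127⁺ CD135⁻ cells, then ST2⁻ IL18Rα⁺ cells, and collect the PD-1⁻ IL17RB⁺ fraction. Evidence for this stage order is limited, so I'll overlay α4β7 in the pilot, expecting less on my targets than on PD-1⁺ IL17RB⁻ progenitors.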